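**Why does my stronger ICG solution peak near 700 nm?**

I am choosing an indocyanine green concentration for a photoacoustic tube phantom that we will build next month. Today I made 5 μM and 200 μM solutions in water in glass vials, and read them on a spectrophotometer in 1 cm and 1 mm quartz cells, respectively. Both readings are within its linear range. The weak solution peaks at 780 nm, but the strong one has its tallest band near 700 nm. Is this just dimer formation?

Yes, that is the usual explanation, and it fits. As the concentration in water rises, ICG molecules stack into dimers and related aggregates that absorb near 700 nm, at the expense of the monomer band near 780 nm.

I would hesitate if this spectrum came from narrow PTFE tubing. There, aqueous ICG can adsorb to the wall and apparently aggregate, giving a ring in photoacoustic images and a shift toward longer wavelengths. Your solutions went from glass vials into quartz cells, so there is no PTFE wall involved. You can interpret these curves as ordinary solution chemistry.

To confirm it, dilute some of the strong solution to 5 μM and measure it promptly. The 780 nm band should dominate again. For choosing a concentration, run a fresh dilution series, subtract the water baseline and divide each absorbance by concentration and path length. Overlay the curves. If you want mostly monomer, work in the low range where their shapes coincide, and keep the solutions out of the light between readings.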